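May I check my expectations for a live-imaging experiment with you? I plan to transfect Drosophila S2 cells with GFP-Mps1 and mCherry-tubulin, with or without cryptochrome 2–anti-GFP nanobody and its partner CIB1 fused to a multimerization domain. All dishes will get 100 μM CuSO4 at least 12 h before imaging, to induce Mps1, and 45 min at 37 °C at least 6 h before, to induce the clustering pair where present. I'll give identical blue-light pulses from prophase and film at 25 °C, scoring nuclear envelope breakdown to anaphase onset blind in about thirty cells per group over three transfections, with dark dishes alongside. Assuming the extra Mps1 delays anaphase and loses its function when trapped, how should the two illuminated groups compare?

A cell in this experiment first accumulates GFP-Mps1 during copper exposure, then experiences 45 minutes at 37 °C. That is a real heat shock for a Drosophila cell and can temporarily halt division. However, at least six hours of recovery follow, every dish receives the same treatment, and only cells that enter mitosis are scored. Residual stress might shift both groups slightly, but it is unlikely to create or erase a checkpoint-driven difference.

At prophase, blue light makes cryptochrome 2 bind CIB1, drawing nanobody-bound GFP-Mps1 into clusters within seconds to a few minutes. This is fast relative to a mitosis lasting tens of minutes, and any nuclear pool becomes accessible at envelope breakdown. Clusters disperse over minutes in darkness, so the pulses need to continue through to anaphase. GFP excitation also activates the system, so the dark dishes should be followed through mCherry alone.

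The clusters themselves could conceivably disturb the spindle or alter timing, whatever they contain. Spindle disturbance would normally engage the checkpoint and lengthen mitosis, opposing the predicted effect. To reverse the comparison, it would have to cause a delay as large as that from excess Mps1, probably with defects visible in the tubulin channel. Nonspecific acceleration would require clusters to disable the checkpoint, which is unlikely for a trap directed at GFP. Clustering GFP alone would check this, but the concern does not change the prediction.

Under the stated assumptions, illuminated cells with the clustering pair should go from nuclear envelope breakdown to anaphase sooner than illuminated cells without it, which should remain delayed in metaphase. Their timing should move towards normal, with some residual delay if trapping is incomplete. Endogenous Mps1 is untagged and should remain largely available, so a complete loss of the checkpoint is not expected. Both dark groups should retain the delay.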